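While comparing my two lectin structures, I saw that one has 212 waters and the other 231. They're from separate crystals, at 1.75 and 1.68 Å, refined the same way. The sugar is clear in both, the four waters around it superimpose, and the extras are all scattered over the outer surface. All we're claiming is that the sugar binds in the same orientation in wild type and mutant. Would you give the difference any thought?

No, that difference is entirely ordinary. Nineteen waters is under 10% of the total, and separate crystals of the same protein often differ by that much through small changes in resolution, data quality and cryocooling. Weak surface sites simply fall on either side of the picking threshold.

Your claim rests on clear sugar density in both structures, and the four matching waters around it add support. I wouldn't add or delete any to make the counts agree. Just report both in the statistics table, where they need no explanation.

For the paper, superimpose the structures on the protein atoms, so that the sugar's agreement is independent of the fit, and show the overlay with those four waters and an omit map for each sugar at the same contour, typically 3σ. You can go ahead and write it up.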